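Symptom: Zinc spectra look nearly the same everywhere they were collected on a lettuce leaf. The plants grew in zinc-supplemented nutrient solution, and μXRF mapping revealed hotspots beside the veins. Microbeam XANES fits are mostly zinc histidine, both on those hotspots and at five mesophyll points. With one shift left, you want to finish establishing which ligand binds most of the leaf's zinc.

Possible cause: The mesophyll points may have been measurable because they were themselves enriched. Both sets would then represent well-loaded cells, while a different ligand could dominate the leaf.

Action, in order of priority:

1. Spend the shift on bulk XANES of matched leaves, because hotspot versus bulk is the comparison that answers your question. Use frozen material or illuminate an intact leaf broadly. Fresh grinding can expose zinc to vacuolar acids.
2. Fit everything with identical references and calibration. Relative to malate, histidine gives an edge roughly 1 eV lower and a flatter, wider white line. A malate component may also mean citrate or hydrated zinc.
3. Try reconstructing the bulk spectrum from your point spectra. Success is reassuring, whereas failure suggests overlooked zinc or a handling artifact.
4. Relabel each point as high, moderate or low from its thickness-corrected counts. If none is low, sum many weak spectra from dim areas.

Support for this explanation is limited, and preparation may contribute to such differences, so check your own leaves before naming a dominant ligand.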